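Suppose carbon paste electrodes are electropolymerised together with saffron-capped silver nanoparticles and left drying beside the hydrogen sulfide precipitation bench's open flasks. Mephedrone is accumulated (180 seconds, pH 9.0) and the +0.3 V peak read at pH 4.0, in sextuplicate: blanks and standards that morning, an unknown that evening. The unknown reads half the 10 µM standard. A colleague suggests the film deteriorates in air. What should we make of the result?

This sensor relies on the surface of its silver nanoparticles, which supports accumulation and electron transfer. Converting that peak to a concentration assumes that the surface is the same for standards and unknown.

Could the film have changed within a day? In clean air, capped silver would probably change only modestly over several hours. These electrodes, however, stood beside open sources of hydrogen sulfide, which tarnishes silver to silver sulfide even at trace levels in moist air. Nanoparticles have a large fraction of their atoms exposed, and a thin organic cap will not exclude the gas. Hours of exposure could readily alter much of the active surface. Silver itself can also oxidise near +0.3 V, so the background under the peak may have changed along with the sensitivity.

The standards were read early and the unknown after a further day's exposure, so the two do not share this effect. Six replicates measure precision but cannot reveal a drift common to all six.

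We should therefore not report 5 µM. The colleague is probably right about deterioration, with sulfide the likely cause, and the true concentration is probably higher, by an amount these data cannot tell us. Reading a blank and the 10 µM standard on the exposed electrodes would show the loss. Then prepare fresh electrodes, store them sealed away from that bench, and measure the unknown interleaved with blanks and standards.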